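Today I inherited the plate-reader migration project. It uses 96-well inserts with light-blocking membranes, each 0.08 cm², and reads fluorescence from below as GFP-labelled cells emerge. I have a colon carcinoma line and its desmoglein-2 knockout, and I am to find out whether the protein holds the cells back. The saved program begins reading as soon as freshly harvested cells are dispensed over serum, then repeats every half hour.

Frequent readings will not rescue a bad starting state. Harvesting tears apart the contacts I am supposed to test, and parental cells may get through before remaking them. The curves could overlap even if desmoglein-2 normally acts as a brake.

I need an assembled sheet at time zero. At 120,000 cells/cm², 0.08 cm² takes 9,600 cells. I will wash them, dispense them without serum, insulin or IGF1, and park the insert plate over the same medium for 12 hours. A reading then will capture whatever slipped through overnight. After that I will lower the whole plate carefully into a receiver containing 10% serum and launch the program. My comparison is the knockout's fluorescence gain divided by the parental gain on the same plate, corrected for brightness per cell.

Applying this to a desmosomal protein is plausible but unproven. I will stain spare parental wells for desmoglein-2 at cell borders and check survival. I will also include sparse wells and equally starved, freshly dispensed wells of both genotypes, where any gap caused by contacts should shrink.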